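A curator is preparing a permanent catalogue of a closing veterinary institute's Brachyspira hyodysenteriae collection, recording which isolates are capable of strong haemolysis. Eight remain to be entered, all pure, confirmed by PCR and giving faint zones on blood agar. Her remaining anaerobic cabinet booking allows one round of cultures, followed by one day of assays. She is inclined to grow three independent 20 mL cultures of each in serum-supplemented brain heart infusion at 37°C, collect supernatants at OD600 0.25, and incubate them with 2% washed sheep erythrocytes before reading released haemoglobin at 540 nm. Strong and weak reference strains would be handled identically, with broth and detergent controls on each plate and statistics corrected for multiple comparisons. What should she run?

The catalogue will record what each isolate is capable of, so the costly error is a weak reading from an isolate that could haemolyse strongly. Purity and PCR make contamination or misidentification unlikely explanations for the faint zones. The broth and detergent controls cover background colour, spontaneous lysis and the top of the scale, and triplicate cultures should resolve a large difference.

The difficulty is that an incapable isolate and a capable one releasing little toxin under these conditions would give the same pale well. Recovery of B. hyodysenteriae haemolysin from liquid culture is greatly enhanced by RNA core, the ribonuclease-resistant fraction of yeast RNA, which appears to act as a carrier. Serum broth may support some activity, but cannot be assumed to reveal full capacity. Likewise, a single harvest at OD600 0.25 could precede an isolate's peak production.

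The strong reference only partly protects against this. It might perform well in conditions that leave these eight underproducing, making a false classification look secure. If it also read low, there would be no cabinet time to try again. Whether any of the eight really has hidden capacity is uncertain, but the proposed assay risks merely repeating the agar result, and statistical correction cannot help with that.

She should keep the three independent cultures but split each at inoculation into unsupplemented broth and broth containing RNA core, at roughly 0.5 to 1%, treating references and broth blanks alike. Both halves should be sampled at OD600 0.25 and again as growth levels off, with supernatants promptly frozen at −80°C and thawed once for the assay day. Isolates that reproducibly approach the strong reference under a condition that separates the two references can be entered as capable of strong haemolysis, with that condition stated. The remainder should be entered as weak under the conditions tested.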